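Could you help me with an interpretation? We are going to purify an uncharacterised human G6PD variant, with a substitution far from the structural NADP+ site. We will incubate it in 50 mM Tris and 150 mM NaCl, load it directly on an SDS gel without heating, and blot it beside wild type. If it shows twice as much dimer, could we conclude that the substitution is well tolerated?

You would be using the presence of the right form to vouch for what that form can do. Form often outlasts function, since function has more conditions to satisfy. For example, pig airway cells keep their usual markers through long culture in ambient oxygen while losing, for reasons still unknown, the ability to build a differentiated layer. Your dimer could be just such a marker, leading you to call a severe variant benign.

In fact, extra dimer on this gel can be a sign of damage. Active wild type ends up about 70% monomer, while variants with impaired structural NADP+ binding can resist dissociation and run as a slower dimer, probably a distorted one. Distant substitutions can do this too.

Spread out the 116 kDa region and quantify each band there separately, relative to the sum of dimers and monomer in the lane. Do three independent runs, ideally with K403Q as a defective control. More top dimer with less monomer should be flagged as a defect. This has not held in every laboratory, so confirm it with specific activity and size-exclusion chromatography, where such a variant should show little activity and a loss of tetramer.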